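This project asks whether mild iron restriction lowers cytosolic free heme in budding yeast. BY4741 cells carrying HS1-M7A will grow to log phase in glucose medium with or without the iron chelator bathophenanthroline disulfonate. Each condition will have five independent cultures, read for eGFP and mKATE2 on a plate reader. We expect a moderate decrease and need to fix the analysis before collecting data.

The analysis will use HS1-M7A as proposed. Sensor choice becomes a problem in strains with functional Hap1, such as W303 or HAP1-repaired S288C. Those cells normally hold so little free heme that M7A is often almost empty, and a decrease calls for HS1. Our strain is BY4741, which carries the transposon-disrupted HAP1 allele of S288C. The customary M7A baseline of roughly 20-50% therefore applies and leaves room for a moderate fall. HS1 would be close to saturation.

1. We will subtract the fluorescence of sensor-free cells and calculate R as eGFP divided by mKATE2.
2. We will obtain R_empty from heme-depleted BY4741 and R_full from permeabilized BY4741 saturated with hemin.
3. We will convert each culture's reading to occupancy with (R − R_empty)/(R_full − R_empty).
4. We will report the difference between restricted and untreated cultures with a confidence interval, treating each culture as one replicate.

Lower occupancy will be read as less cytosolic free heme. We will keep the results as percentages, because concentrations require assumptions about sensor affinity and heme oxidation state.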